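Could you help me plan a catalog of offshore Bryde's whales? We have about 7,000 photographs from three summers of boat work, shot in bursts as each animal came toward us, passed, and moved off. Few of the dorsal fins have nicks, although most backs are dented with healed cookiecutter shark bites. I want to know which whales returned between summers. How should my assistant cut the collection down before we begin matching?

Keep every frame with a readable feature, whatever the angle or distance, even without the fin. Healed bites are hollows and can show better obliquely, probably through shading, so the customary broadside rule for fins would discard useful evidence. Have your assistant grade body photographs on focus and contrast alone, scoring angle and fin visibility separately for fin matching. For each whale, choose the best frame per body region, side, and angle. The benefit has not been measured, so match one batch with and without oblique frames and count the extra confirmed matches.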